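Any yeast geneticist would assume that relentlessly cutting a chromosome kills the cell. Near a dispensable tip, though, fission yeast can lose the target, rebuild the end and carry on. Count deaths, and you'll conclude that nothing was cut.

A biochemist would assume that proteins beside a labelling enzyme get labelled. Some barely do, possibly because they offer few attachment sites, and real neighbours get crossed off. In each case, the event happens but the signal needs something more.

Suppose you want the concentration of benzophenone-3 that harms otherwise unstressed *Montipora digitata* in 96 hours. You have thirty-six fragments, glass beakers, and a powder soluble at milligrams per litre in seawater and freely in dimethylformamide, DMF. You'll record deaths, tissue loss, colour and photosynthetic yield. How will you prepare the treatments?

If you choose a solvent, those same records must vouch for it, and they need stress to become damage, as the yeast assay needed cutting to become death. You could certify a distressed control as clean.

And DMF, for reasons unknown, can make this coral expel its digestive filaments below the conventional 100 microlitres per litre, with your four readouts unmoved at fifteen hundred. So saturate seawater instead. Stir in excess powder for two days, let it settle an hour, take the central 80%, then dilute and measure it. If you're forced to use DMF, aim for six microlitres per litre or less, and score ejection against seawater controls.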